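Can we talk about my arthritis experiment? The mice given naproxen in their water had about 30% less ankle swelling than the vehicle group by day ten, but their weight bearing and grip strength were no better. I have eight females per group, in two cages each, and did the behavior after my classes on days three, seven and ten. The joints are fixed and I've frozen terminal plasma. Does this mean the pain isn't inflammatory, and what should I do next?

No, you can't conclude that yet. Most likely the behavioral tests were too noisy to detect a partial benefit. Eight mice per group reveals only large effects, and with treatment in shared water, you really have two independent units per group.

Timing is the other strong candidate. Mice drink mostly at night, so even if they took the full daily dose, testing after classes may have caught naproxen near its trough, while swelling reflects cumulative treatment. How low it falls depends on how fast your mice clear naproxen, so this needs measuring. It is also possible that the remaining inflammation was enough to hurt, or that grip loss reflects joint damage.

First plot each mouse against its baseline, marked by cage, and confirm that vehicle mice developed a clear deficit to reverse. Then measure naproxen in the plasma, remembering that it only represents testing exposure if collected at a similar hour. Have the joints scored blind for synovitis and erosion.

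For the repeat, use more cages, habituate the mice, and test blind at a fixed time. In established arthritis, measure before and one to two hours after naproxen by gavage, typically 10 to 30 mg/kg, mixing treatments within cages. Include a positive control such as buprenorphine. If timed naproxen works, exposure was probably the problem. If only buprenorphine works, NSAID-resistant pain becomes plausible, and if neither does, suspect the assay or mechanical impairment. If you return to water dosing, sample plasma at the ends of both the dark and light phases. Fix a daytime gap by changing the route or drug, since a stronger solution risks gut injury.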